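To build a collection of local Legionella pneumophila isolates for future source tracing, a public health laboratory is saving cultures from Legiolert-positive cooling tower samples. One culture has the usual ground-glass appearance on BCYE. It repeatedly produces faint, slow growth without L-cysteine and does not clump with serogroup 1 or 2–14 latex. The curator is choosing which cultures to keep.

Question 1: Should this culture be discarded?

No, it should be kept as presumptive L. pneumophila. Some true strains show persistent, faint cysteine-free growth together with negative latex, so the conventional checks would exclude them from the collection.

Question 2: How does it earn a definite label?

The curator should run mip qPCR or duplicate MALDI-MS, accepting a mip positive or at least one species match scoring above 2.00.

Question 3: Are such strains common in towers?

That is unknown, because the limited evidence concerns groundwater. Identifying each similar culture will show their local frequency.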